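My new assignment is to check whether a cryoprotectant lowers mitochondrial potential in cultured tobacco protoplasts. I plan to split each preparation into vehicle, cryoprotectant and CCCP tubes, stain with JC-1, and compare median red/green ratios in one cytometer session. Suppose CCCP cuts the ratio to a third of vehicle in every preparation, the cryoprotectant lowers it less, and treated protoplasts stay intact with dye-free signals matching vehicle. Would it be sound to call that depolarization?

I need to know that a real loss of potential moves this dye downward in these cells. That cannot always be assumed. In a strain of the walled alga *Prototheca wickerhamii*, CCCP can send the ratio up, and any assay whose depolarizing control does that cannot establish direction. The reason is unknown, so I would not rely on the removal of the cell wall as my assurance.

My assurance is the CCCP tube. A drop to a third of vehicle, in the same preparation and session, is the response the conventional reading requires. The treated protoplasts are intact, and the dye-free tubes rule out added fluorescence from the cryoprotectant. Nothing here calls for a second probe or for wording that leaves direction open.

I will keep staining time, cell density and gates the same across tubes, normalize each median to its own vehicle, and count independent preparations as replicates. The control will appear in the figure. My plan is sound, and I will report a reproducible decrease as mitochondrial depolarization.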